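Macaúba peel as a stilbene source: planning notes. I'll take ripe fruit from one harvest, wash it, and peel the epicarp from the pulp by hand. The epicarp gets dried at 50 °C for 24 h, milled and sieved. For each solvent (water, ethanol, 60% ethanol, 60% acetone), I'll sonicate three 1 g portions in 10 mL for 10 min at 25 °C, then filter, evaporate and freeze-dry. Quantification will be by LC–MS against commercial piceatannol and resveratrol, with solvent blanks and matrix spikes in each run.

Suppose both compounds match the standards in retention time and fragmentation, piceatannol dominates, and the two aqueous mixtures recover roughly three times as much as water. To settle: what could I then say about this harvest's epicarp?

The first comparison is between plant extracts and pure standards. Co-extracted material can suppress ionization, and because each solvent extracts a different background, that error need not cancel. To create a threefold difference, however, the water extract would have to lose about two-thirds of its signal relative to the others. Matrix spikes in each extract type would expose an effect that large. The ranking is also chemically sensible, since these stilbenes dissolve poorly in water, while aqueous organic mixtures both swell the tissue and dissolve them. Separate calibration curves account for the two compounds' different responses.

The second comparison is between dried powder and fresh peel. Piceatannol is an oxidizable catechol, so some may be lost during peeling and a day of warm drying. Wounding can also induce stilbene synthesis, but thin peel dehydrating at 50 °C has little time for sustained metabolism, making it unlikely that processing created the finding. All solvents receive the same powder, so drying changes mainly limit extrapolation to fresh concentrations.

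The third is between extracted and total content. One ten-minute extraction probably leaves some material behind, and a spike does not measure release from the tissue. That makes the values recoveries under these conditions, without undermining the identification or the practical solvent comparison.

With acceptable spikes and clean blanks, the supported conclusion is that this harvest's dried epicarp contains extractable piceatannol and resveratrol, that piceatannol is the more abundant of the two, and that 60% ethanol and 60% acetone recover about three times as much as water under this procedure. Amounts should be reported per gram of dried epicarp, using each extract's yield to convert from extract concentration. They describe the free compounds in this batch, leaving glycosides, oligomers and variation between harvests unmeasured.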